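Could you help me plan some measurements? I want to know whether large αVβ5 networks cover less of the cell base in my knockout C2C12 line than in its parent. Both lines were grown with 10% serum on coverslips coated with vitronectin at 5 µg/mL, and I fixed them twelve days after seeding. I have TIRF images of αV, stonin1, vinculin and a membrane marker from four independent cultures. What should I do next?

Vitronectin is a poor choice for this work when cells are fixed within the first few days, before large networks have developed. That is when I would move to fibrillar collagen I. Your cells had twelve days, and networks are expected on vitronectin by about ten, so go ahead with your existing images.

Begin by coding the filenames so that you cannot tell the lines apart. Trace each cell's footprint from the membrane marker. Within it, select the interconnected regions that contain both αV and stonin1, and exclude anything positive for vinculin, since that marks focal adhesions. Keep the thresholding rule and minimum object size the same throughout.

Divide network area by footprint area for every cell, counting cells without networks as zero. Also record the fraction of cells that have any network. Average each measure within a culture, and compare the lines using the four cultures as your replicates.

Check that the lines reached similar densities, and report the culture age with your result. You have no need to prepare a different substrate.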